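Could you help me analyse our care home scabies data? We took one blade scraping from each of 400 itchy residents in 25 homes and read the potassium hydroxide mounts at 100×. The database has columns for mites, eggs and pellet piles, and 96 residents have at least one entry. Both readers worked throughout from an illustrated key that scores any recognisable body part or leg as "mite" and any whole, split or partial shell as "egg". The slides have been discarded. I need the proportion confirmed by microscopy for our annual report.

Count each resident with an entry in any of the three columns as positive, and divide by the number examined. That gives 96 out of 400, or 24%, which you can report as your microscopy positivity.

Three-column records fall short when readers accept only whole mites and eggs, because slides bearing nothing but severed parts or hatched shells then go down as negative. Your readers' key assigned those objects to the mite and egg columns throughout. Such slides are already among your 96, so the ordinary analysis is right, and it does not matter that the mounts are gone.

I would proceed as follows.

1. Check that each resident appears once, and that a resident with several findings contributes only one positive.
2. Make sure that an empty row means a slide was read and nothing was found. List any unreadable or missing specimens separately, and amend the denominator if needed.
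3. Give a 95% confidence interval that allows for clustering by home, since scabies spreads among people who live together. A survey procedure for proportions, with home as the cluster, will do this.
4. Tabulate positives and numbers examined for each home. Show the counts, as percentages from small homes will be unstable.
5. Report how often mites, eggs and pellet piles were each recorded, explaining that these totals overlap.
6. Put the key's definitions in your methods, along with the mounting fluid and magnification, so that other laboratories can compare their figures with yours.

Your main sentence could read, "Microscopy confirmed scabies in 96 of 400 residents with itch (24%)." Keep that conclusion to symptomatic residents, since you did not sample the others. The remaining 304 can be called microscopy-negative, with the usual note that a scraping can miss an infestation.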